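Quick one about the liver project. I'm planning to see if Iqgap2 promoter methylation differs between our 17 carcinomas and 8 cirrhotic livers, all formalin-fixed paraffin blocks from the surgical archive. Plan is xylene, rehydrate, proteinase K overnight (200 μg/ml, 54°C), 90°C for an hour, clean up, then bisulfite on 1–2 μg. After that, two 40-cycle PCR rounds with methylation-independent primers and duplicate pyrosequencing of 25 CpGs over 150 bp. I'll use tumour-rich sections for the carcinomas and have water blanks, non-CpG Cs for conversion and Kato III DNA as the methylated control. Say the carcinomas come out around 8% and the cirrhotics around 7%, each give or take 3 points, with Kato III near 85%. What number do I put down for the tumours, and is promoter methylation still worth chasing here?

If I imagine these tumours were really hypermethylated and I missed it, where would that have happened? My first suspect is fixation, which neither water blanks nor unfixed Kato III DNA can report on. Formalin fragments and crosslinks DNA, and some methylcytosine deaminates to thymine, which reads as unmethylated. But turning a true 40% into 8% would mean losing four fifths of the methylated signal, whereas deamination affects a small fraction of bases. Residual crosslinks tend to hinder conversion, pushing readings upward, and the non-CpG Cs would show that.

Next I wonder whether 80 cycles could be amplifying just a few surviving molecules. That would give erratic values between blocks, though, rather than 25 samples clustered within a few points. With 1–2 μg input, crosslink reversal and a short target, I doubt it matters.

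Could PCR favour unmethylated templates? A heavily methylated control tests that only weakly, but hiding 40% would take roughly an eightfold bias. Some bias is plausible, but that much, with methylation-independent primers, Kato III at 85% and no tumour standing out, seems unlikely.

I'd put down about 8% ± 3 mean methylation across the 25 CpGs, against 7% ± 3 in cirrhotic liver, with no correction for fixation. Both are low, close enough to assay background that the one-point gap means nothing. With tumour-rich sections, I'd conclude that this region isn't hypermethylated in these carcinomas and stop chasing it. If Iqgap2 expression is reduced, I'd look at other mechanisms.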